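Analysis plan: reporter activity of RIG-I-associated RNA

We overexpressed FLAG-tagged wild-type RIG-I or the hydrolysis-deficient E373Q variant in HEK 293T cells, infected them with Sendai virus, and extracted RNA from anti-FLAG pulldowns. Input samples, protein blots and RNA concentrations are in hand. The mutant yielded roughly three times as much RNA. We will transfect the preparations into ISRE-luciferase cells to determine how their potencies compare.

We expect the E373Q preparation to read near background. Dividing wild-type activity by three would assume that the mutant still captures its viral ligands. Without hydrolysis, however, RIG-I apparently stays trapped on abundant host duplexes, leaving little protein for viral RNA. The assay must therefore distinguish one-third activity from almost none.

We will transfect 250 ng per well in 24-well plates, alongside a wild-type dilution series extending to background. Pulldowns of GFP and an RNA-binding mutant from infected cells will define that background.

Background-subtracted signals will be converted through the series to relative activity per mass, A. We will multiply A by Y, the mutant-to-wild-type ratio of RNA yield per recovered protein. A product near one supports dilution, while a much smaller product indicates lost stimulatory RNA. Undetectable activity will be reported as an upper bound.

Because competition is an inferred explanation, we will compare viral RNA and 28S:18S ratios in inputs and pulldowns, looking for suppressed infection or ribosome trapping. Mixing the preparations will test for reporter inhibition.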